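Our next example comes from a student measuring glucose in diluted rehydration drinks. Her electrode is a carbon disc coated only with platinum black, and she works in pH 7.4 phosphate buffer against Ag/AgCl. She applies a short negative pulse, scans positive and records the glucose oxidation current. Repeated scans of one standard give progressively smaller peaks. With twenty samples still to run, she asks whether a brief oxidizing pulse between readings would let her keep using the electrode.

Yes, that is the right treatment. Before choosing a cleaning step, always ask which metal reacts with the glucose.

There is a similar-looking electrode for which I would answer differently. When platinum mainly generates local hydroxide and nickel oxidizes the sugar, even holds at 0 to +0.2 V make reuse worse, plausibly because gluconate stays bound to oxidized nickel. That electrode needs about a minute near −0.2 V between scans.

But her coating is platinum alone. Glucose reacts on the platinum and leaves adsorbed intermediates there, and brief anodic cleaning is the established way to remove them.

So she should go ahead. After each reading, she steps briefly into the platinum oxide region, staying short of vigorous oxygen evolution. She then steps negative enough to reduce the oxide and expose fresh metal. A voltammogram in her own buffer will locate both potentials. She should use identical timing for standards and drinks, and confirm that her highest standard repeats steadily and that a blank afterward returns to baseline.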